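A cytometrist naturally assumes that a cell bearing CD3 is a T cell. Yet natural killer cells cultured with activated T cells acquire that protein through contact. Throw out everything with CD3, and you throw out some of the very cells you wanted.

Likewise, you might assume that antibody on a tiny capture particle came from the cell inside it. But while the particles are being loaded together, antibody drifts between them, making non-secretors look active. In neither case does possessing a molecule prove that a cell made it.

Take that thought into a cancer laboratory.

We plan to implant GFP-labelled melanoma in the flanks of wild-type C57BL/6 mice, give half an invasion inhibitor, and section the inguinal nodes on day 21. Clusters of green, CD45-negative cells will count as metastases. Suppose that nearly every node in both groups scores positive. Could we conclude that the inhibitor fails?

Not yet. The tumour supplies a foreign protein, and the node has cells that capture it. With mammary tumours, tdTomato accumulates on follicular dendritic cells regardless of metastasis. These are CD45-negative and form contiguous networks, so they satisfy both our criteria. GFP may behave similarly, making a useful drug look useless, but that needs checking.

Stain for CD21/35 and IgD. Transferred GFP should trace CD21/35-bright networks within follicles. Exclude that signal and any macrophage puncta, and count only intact, nucleated, GFP-filled cells. Then compare nodes from size-matched primaries, so that slower growth cannot pass for reduced spread.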